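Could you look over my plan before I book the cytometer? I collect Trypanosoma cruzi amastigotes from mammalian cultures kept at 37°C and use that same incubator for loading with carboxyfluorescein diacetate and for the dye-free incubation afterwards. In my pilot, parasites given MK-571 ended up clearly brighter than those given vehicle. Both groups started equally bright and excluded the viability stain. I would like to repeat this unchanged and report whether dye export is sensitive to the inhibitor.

Your parasites are amastigotes, so using their culture incubator already puts the assay at 37°C. Growth temperature becomes a trap with epimastigotes, the insect stage cultured at 27°C. At that temperature inhibitors can produce so little extra retention that transport is overlooked, which is why those cells need a 37°C assay alongside the cooler one. Your cells load and export in the warm, so go ahead unchanged.

Repeat the experiment with independent harvests. Keep MK-571 or vehicle present through loading and efflux, save a sample on ice straight after loading, and prewarm the dye-free medium. Stop all tubes in cold PBS after the same interval. Keep the viability stain, and gate out host cell debris.

For each harvest, place a threshold at the 95th percentile of the vehicle control. Subtract the control's percentage above that threshold from the treated percentage, and also report the ratio of treated to control median fluorescence.

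If the pilot's pattern holds, you can read it at face value as MK-571-sensitive export. Describe the activity as ABCC-like, because an inhibitor alone cannot identify the protein.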